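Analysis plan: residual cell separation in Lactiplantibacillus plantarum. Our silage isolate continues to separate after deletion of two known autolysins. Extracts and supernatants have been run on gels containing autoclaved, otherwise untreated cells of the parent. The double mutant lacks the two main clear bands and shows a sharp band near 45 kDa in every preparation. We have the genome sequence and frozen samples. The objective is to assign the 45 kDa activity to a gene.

**Substrate.** We will continue with parental cells. These can mislead when a mutant still separates but gives blank lanes, probably because limited cutting leaves a well cross-linked wall in place. A less cross-linked derivative of the same strain would then be the substrate to try. Our target already produces a reproducible band on normal cells, so building that derivative is unnecessary.

**Locating the protein.** We will run the double mutant's sample on an activity gel and an ordinary gel with the same markers. Substrate preparation and renaturation will stay as they are. We will excise the region of the ordinary gel that matches the clearing and submit it for mass spectrometry.

**Selecting candidates.** Peptides will be searched against the isolate's predicted proteins. Every plausible wall hydrolase will be retained, including larger proteins that might have been processed. Abundance will not decide the assignment, since several enzymes can migrate together and a scarce one may cause the band.

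**Testing the genes.** Each candidate will be deleted in the double mutant and then complemented. Extracts and supernatants from matched cultures will be compared on the same gel, with the double mutant as the positive control. A protein-stained duplicate will verify loading. If no single deletion removes the band, we will combine deletions.

**Confirming activity.** The purified candidate will be incubated in solution with the isolate's own walls, alongside controls without enzyme. Native and acid-stripped walls will both be included, because removing wall polymers can either increase or abolish digestion.

**Decision and scope.** We will assign the band to a gene if deletion removes it, complementation restores it and the purified protein digests walls. Any role in separation will be assessed by microscopy. We will not claim a complete inventory of hydrolases, since others may remain undetected on these gels.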